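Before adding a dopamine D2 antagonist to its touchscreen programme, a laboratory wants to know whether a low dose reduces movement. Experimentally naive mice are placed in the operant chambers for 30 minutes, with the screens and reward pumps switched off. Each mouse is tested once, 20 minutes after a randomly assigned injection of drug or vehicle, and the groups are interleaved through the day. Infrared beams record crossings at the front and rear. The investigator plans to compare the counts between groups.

The planned comparison is appropriate. Trouble arises when normal movement is inferred from a well-practised, cued action, such as working on a progressive ratio schedule or collecting a signalled reward. Those actions can hold up under weak dopamine blockade while spontaneous activity declines. These mice, however, have learned no task and receive no cues or rewards. Their beam counts already measure the spontaneous movement in question, so the ordinary analysis can go ahead.

1. Check the records for blocked or failed beams, and confirm that every session ran to completion. Apply exclusion rules without looking at treatment labels.

2. Total the front and rear counts for each mouse. Every session lasts 30 minutes, so the totals are directly comparable. Dividing by 30 would change only the units.

3. Plot the individual values by group for each beam. Look for skew and for any chamber that reads consistently high or low.

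4. Compare drug with vehicle, using the mouse as the experimental unit. Welch's t test is suitable when the totals are roughly normal, and a negative binomial model is an option for skewed counts. If the beams are tested separately, adjust for the two comparisons.

5. Express each effect as 100 × (drug mean − vehicle mean) / vehicle mean, and give a confidence interval.

6. Read the result at face value. Clearly lower counts mean that the treatment reduced activity. An estimate near zero with a narrow interval argues against an appreciable reduction, while a wide interval leaves the question open.

Report the conclusion for this dose and for the period from 20 to 50 minutes after injection. The counts cannot reveal where in the body the drug acted, but they do answer the laboratory's question, and no additional motor control is needed.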